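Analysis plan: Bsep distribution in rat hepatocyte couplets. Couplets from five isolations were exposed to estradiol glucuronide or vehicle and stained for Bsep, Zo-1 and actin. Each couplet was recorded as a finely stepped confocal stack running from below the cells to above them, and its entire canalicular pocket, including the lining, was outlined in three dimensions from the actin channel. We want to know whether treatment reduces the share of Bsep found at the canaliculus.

We will divide background-subtracted Bsep signal within the canalicular volume by that of the whole couplet, and compare treatments with isolations as replicates.

This fraction can understate retrieval in a single thin section, probably because the slice may pass through either empty lumen or microvilli. Such images call for narrow windows on the tight-junction peaks, divided by nearby cytoplasm. Our stacks, however, contain the whole pocket, so all its membrane is counted wherever the microvilli lie. No chance placement of a slice affects the sum, and the ordinary fraction answers our question.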